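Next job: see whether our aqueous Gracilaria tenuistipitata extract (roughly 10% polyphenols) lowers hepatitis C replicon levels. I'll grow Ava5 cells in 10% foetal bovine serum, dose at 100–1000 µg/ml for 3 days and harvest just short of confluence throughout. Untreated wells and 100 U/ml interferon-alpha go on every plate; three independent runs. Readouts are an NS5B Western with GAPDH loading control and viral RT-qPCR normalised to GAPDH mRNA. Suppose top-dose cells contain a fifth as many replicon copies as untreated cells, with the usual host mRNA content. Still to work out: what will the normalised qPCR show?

The normalised qPCR should read about 0.2 relative to untreated cells, an 80% reduction in replicon RNA at 1000 µg/ml.

Host mRNA content is unchanged, so GAPDH is a stable denominator and the fivefold drop carries straight through. With equal RNA input and near-perfect amplification efficiency, the viral Ct should come up roughly 2.3 cycles later while the GAPDH Ct stays put. That gives a ΔΔCt of about 2.3, and 2 to the power of −2.3 is about 0.2.

If the extract slowed growth and left fewer cells, viral and GAPDH RNA yields would fall together and that difference would cancel. Crowding can itself depress replicon levels, but all wells are being harvested before confluence, so it should not skew the comparison.

I'll normalise to the untreated wells on each plate, average the ΔΔCt values across the three runs and convert to fold change. Interferon-alpha should give a clear reduction. The NS5B band should also weaken relative to GAPDH, though not necessarily by exactly fivefold, since protein and RNA turn over differently.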